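You see a mutant that can't hydrolyse ATP fail an assay, and you conclude that hydrolysis is essential. With yeast's origin recognition complex, you may have spoken too soon. The standard mutant, Orc4-R267A, also binds DNA badly in stringent conditions. A tool advertised as selective has damaged a prerequisite, and the assay can't tell the two failures apart.

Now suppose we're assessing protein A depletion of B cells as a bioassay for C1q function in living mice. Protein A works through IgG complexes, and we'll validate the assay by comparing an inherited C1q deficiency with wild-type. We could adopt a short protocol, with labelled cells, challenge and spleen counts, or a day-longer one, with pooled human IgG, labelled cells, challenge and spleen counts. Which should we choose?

Notice that our whole validation rests on one supposedly clean defect. If something upstream has suffered too, we'll see an impressive difference and misname it. For hydrolysis, read C1q activity. For DNA binding, read the making of good complexes from the mouse's antibodies, which probably differ after a life without C1q. The short protocol would separate the strains, and we'd announce a complement assay that may really be reporting on antibodies.

So take the longer one, and see whether the difference outlasts giving both strains the same IgG. Couldn't we just match serum concentrations? No, because some subclasses support full depletion and others none that we can detect. Every mouse, vehicle controls included, gets 1 mg from one polyclonal batch, intraperitoneally, 24 hours ahead of the cells. At 72 hours, expect similar depletion in both strains, and if so, reject this as an assay for C1q.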